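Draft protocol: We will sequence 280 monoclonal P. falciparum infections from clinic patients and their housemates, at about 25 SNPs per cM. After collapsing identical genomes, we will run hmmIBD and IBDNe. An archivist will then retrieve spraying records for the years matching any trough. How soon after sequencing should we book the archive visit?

Comments: The booking assumes that a feature's date is the date of its cause. Yet when a sample contains close family, a fitted history can place their excess sharing much further back. Housemates may carry sibling parasites, so the archivist could be sent after an imaginary decline.

Segments from ancestors under 1.5 generations back can contribute to an IBDNe dip near generation 20, even when correctly called. Labs differ in finding this, so schedule a check first.

1. Simulate a smooth history matched to these data. Compare curves with and without those segments, using both true and called sets.
2. Rerun the field data at several pruning thresholds reaching 25–50% genome sharing. Calibrate this unvalidated substitute in simulation, because overpruning can inflate recent estimates.
3. Use a 2 cM minimum. Raising it retains siblings' segments and harms older estimates.
4. Book the visit afterwards, and leave any trough undated without independent evidence.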